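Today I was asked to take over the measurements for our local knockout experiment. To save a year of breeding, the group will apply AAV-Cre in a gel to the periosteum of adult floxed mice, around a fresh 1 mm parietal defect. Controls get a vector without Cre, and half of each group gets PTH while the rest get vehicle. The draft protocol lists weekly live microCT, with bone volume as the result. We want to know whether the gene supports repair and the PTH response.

Each bone volume will come from old skull plus growth at three fronts: the outer surface, the cut edge and the dural surface. The last normally makes about 60% of the new bone, and it lies farthest from our gel. SMA-CreERT2 leaves that front mostly unrecombined, and our vector might do so too.

How much would that matter? I multiply each front's share by its loss and sum them. If we halve the outer and edge bone, we lose 0.4 × 0.5, or a fifth. If only 30% of the scanned bone is new, I am hunting a 6% difference. Cropping to the hole would throw away the very surface we treated.

So my first job is to put the gel on injured reporter mice, at our actual dose and timing, and see which fronts recombine. I will write those into the protocol as the primary sites for new bone area. A front with little label becomes my internal comparison. If all three label well, the scans may be enough.

Otherwise, I will collect at around five weeks, when the holes should be far from closed. I must keep both faces intact, decalcify, and take sagittal sections through the center for hematoxylin and eosin. I will start with 0.5 mm of flank and lengthen it for everyone if pilot slides show bone beyond that.

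Density will not reliably tell new from old, so I will go by cement line, stain and collagen direction. Each mouse gets three averaged areas: over the old outer cortex, past the cut and under the old inner cortex. I will compare Cre with control at each front and use the deletion-by-treatment interaction for the PTH question. Summed new bone and weekly scans go second.

Finally, I will check that any deficit sits where the reporter was. A front we never reached cannot tell me whether it needs the gene. Deletion with Col1a1(2.3)-CreERT2 would be a useful positive control if we can get the mice. My 60% is only a thinly supported starting estimate, so I will recalculate it from our controls, especially if drilling injures the dura.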